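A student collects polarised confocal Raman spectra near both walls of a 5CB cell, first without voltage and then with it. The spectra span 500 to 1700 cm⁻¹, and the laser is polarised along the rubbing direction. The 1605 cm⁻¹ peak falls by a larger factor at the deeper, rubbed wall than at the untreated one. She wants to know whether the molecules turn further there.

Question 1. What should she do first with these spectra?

Answer. She should divide each 1605 cm⁻¹ intensity, S, by the 625 cm⁻¹ intensity, N, from the same spectrum. For each wall, she then calculates R = (S_off/N_off)/(S_on/N_on). The 625 cm⁻¹ band is insensitive to polarisation, so it tracks how efficiently light is collected.

Question 2. Rubbing improves alignment, so why not accept the original difference?

Answer. A plausible explanation does not rule out optics. Reorientation changes the refractive index and therefore the position and shape of the focus. The effect varies with depth and multiplies each raw ratio by N_off/N_on. It can account for most of an apparent difference, even where the walls do align the molecules differently.

Question 3. What can she conclude from the corrected values?

Answer. A difference exceeding the uncertainty, including reference noise, supports unequal reorientation. If the values agree, the original gap was optical, although an unresolved surface layer remains possible. Both conclusions require that N stays constant when she rotates the polarisation on a uniformly aligned, untwisted sample.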